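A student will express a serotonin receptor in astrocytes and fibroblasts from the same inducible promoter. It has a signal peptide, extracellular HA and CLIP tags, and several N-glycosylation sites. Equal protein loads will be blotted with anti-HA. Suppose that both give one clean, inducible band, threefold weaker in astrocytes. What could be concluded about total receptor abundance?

Model answer: The comparison relies on one recognition site being readable in every form of the molecule. Where it is not, part of the population registers as missing, however clean the positives. A genome screen can similarly find the gene ail in one Yersinia species and miss it in another, probably because its reference is too divergent.

Astrocytes might hold just as much receptor, with more in an undetected state. The result would establish only that they contain less HA-reactive material.

On an equivalently tagged M3 receptor, anti-HA can fail to show the predominant mature, N-glycosylated form even under denaturing conditions. The mechanism is unknown, and whether this receptor behaves likewise needs checking. Blot the same lysates with anti-SNAP/CLIP, alongside parental cells and cells induced throughout in about 6 µM tunicamycin. An extra, slower band that the drug replaces with a faster one would reveal missed mature receptor. Compare the cell types using the sum of both bands on that blot, divided by the loading signal.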